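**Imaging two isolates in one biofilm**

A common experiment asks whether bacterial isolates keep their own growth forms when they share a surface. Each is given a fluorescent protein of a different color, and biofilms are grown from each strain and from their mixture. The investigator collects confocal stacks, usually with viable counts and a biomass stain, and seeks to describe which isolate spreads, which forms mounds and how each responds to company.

A fluorescence image shows the architecture of an engineered strain, which may differ from that of its parent. An mCherry construct can turn one Streptococcus mutans isolate from lawn to aggregates while another looks the same in either color. Counts and biomass can stay level as structure changes, so only imaging can clear a label.

Make a GFP and an mCherry version of each isolate. Grow these four and the two parents separately in at least three independent experiments. Apply a shared, spectrally distinct counterstain, show glucan with fluorescent dextran, and image at least five sites per sample. Discard versions whose form, coverage, aggregate size or thickness consistently departs from the parent's by more than replicates vary.

Only then assign colors. If mCherry disturbs isolate B alone, pair red A with green B. If nothing is disturbed, run both reciprocal mixtures. Never average in a pairing that contains an altered strain.

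How often this happens is unknown, and the resistance marker could be responsible. Test each combination instead of banning mCherry.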